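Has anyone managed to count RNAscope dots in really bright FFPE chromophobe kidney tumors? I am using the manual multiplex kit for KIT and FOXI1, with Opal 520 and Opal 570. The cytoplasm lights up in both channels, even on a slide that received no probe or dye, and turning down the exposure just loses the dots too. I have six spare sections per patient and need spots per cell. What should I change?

Add a photobleach immediately after the AMP3 washes, before you apply HRP-C1. The position is what matters most. Your probes and amplifiers are already assembled by then and hold up well enough to give countable dots, while the enzyme and Opals have yet to go on.

It may seem safer to bleach during pretreatment, but that hurts staining, likely because alkali attacks the RNA before the probes find it. You could end up calling KIT-positive cells negative. Leaving it until last puts your dyes at risk.

Give the slides a quick PBS rinse. Put them flat in a transparent dish of freshly mixed PBS containing 4.5% H2O2 and 24 mM NaOH, and stand it on a white lightbox for half an hour. Wash well with sterile deionized water, then wash buffer, and develop both channels normally. Leave the kit's own peroxide block where it is.

This has not been shown to be lossless, so try POLR2A and dapB with and without bleaching first, imaged identically. Use a shorter bleach if POLR2A counts drop.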